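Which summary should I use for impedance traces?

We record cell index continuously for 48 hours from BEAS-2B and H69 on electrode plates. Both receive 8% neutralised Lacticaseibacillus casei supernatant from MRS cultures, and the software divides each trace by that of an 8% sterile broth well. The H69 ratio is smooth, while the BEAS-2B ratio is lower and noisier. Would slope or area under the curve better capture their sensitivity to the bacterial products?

First plot the raw broth traces against cells in ordinary medium. Your noisy ratio may have a collapsing denominator. Roughly 3% MRS can cut BEAS-2B's MTT signal by half in a day, while H69 takes something like 30%, and both tolerate less by day two. Changing the instrument does not spare the cells. Once broth dominates, neither slope nor area can recover the bacterial effect, and neutralising does not prevent this.

Repeat with parallel series of supernatant and pH-matched MRS at 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625% on both lines. Subtract the cell-free background and express each trace as a percentage of untreated cells. Identify the highest broth dose that keeps both lines near 90% or above throughout the 48 hours. It may be well below 1%.

At or below that dose, divide supernatant area by matched broth area and compare the lines. Overlapping traces show no effect beyond the broth's. The guide figures come from limited MTT evidence, so let your own impedance titration set the cutoff.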